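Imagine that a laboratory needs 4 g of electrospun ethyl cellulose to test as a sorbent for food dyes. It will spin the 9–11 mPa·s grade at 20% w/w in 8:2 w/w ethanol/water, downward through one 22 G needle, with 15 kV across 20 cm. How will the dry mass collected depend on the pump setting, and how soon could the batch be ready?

Only polymer that reaches the collector gets weighed, so mass = feed rate × time × solution density × 0.20 × fraction collected. At 1 mL/h, even perfect collection gives under 0.2 g hourly. Feed must therefore rise greatly. Instability at 10–30 mL/h suggests a ceiling, but in short runs this solution jets continuously at 150 mL/h, with about 80% collected. Ten minutes then delivers 25 mL and nearly 4 g of porous, thicker, somewhat weaker fiber. Go past the unsteady range, test 150 mL/h in a fume hood, and use that batch if microscopy shows separate, bead-free fibers.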